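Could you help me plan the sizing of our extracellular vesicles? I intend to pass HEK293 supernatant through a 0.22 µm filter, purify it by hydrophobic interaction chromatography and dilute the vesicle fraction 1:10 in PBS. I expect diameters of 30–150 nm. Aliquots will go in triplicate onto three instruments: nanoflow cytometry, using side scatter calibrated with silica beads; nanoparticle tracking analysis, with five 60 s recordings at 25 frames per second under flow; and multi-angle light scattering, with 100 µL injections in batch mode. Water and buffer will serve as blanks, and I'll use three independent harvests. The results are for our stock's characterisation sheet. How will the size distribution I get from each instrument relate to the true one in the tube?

All three instruments detect scattered light, which for small particles rises roughly with the fourth to sixth power of diameter. A 150 nm vesicle therefore outshines a 50 nm one by roughly a hundredfold or more, enough to reshape the results.

Nanoflow cytometry measures particles individually but typically loses those below roughly 40 nm. Vesicles scatter less than equally sized silica, so uncorrected diameters read low. Tracking analysis sizes by diffusion, but misses many vesicles below roughly 60–70 nm, while short tracks broaden peaks and merge neighbouring populations. Batch light scattering separates nothing, so it returns one average dominated by the largest particles.

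Protein aggregates and any serum lipoproteins also scatter. Even without cell-derived vesicles, they could give a plausible distribution while water and buffer stayed clean. Unconditioned medium taken through the purification would reveal the medium's share.

None of the outputs will reproduce the true distribution. Nanoflow cytometry should come closest in shape, though truncated and undersized. Tracking analysis should give a broader, smoother peak at larger diameters. Batch scattering should give a high average size, derived from the radius of gyration, and needs upstream fractionation to yield a distribution. The sheet should list each separately with its detection limit, labelling nanoflow diameters as silica-equivalent.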